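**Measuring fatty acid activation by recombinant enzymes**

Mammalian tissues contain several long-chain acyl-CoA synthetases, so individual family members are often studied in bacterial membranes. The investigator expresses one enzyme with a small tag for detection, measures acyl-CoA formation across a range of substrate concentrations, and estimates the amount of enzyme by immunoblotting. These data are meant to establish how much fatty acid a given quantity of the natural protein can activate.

The answer can depend heavily on which end carries the tag. The C-terminus looks attractive because it avoids the predicted N-terminal membrane anchor. Yet catalysis is thought to require the C-terminal domain to swing shut against the main domain, and an extension may obstruct it. For human ACSL6, be prepared for a C-terminal tag to leave only about a tenth of the activity obtainable with an N-terminal one. Nothing in the shape of the kinetic curves need betray this.

Attach hexahistidine and a short linker to the intact N-terminus, and end the protein at its natural last residue. Grow untagged and empty-vector controls in parallel. Subtract the empty-vector rate, then normalize to enzyme abundance, using one antibody against the synthetase and summing monomer and dimer. Fit Km and Vmax, preferring the untagged parameters if the constructs disagree.

Apply the same care to the literature. Two C-terminally tagged preparations can agree because both are impaired.

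This effect is not firmly established across the family, and laboratories have had differing outcomes. Before relying on any C-terminal fusion, express it separately and include it in the comparison.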